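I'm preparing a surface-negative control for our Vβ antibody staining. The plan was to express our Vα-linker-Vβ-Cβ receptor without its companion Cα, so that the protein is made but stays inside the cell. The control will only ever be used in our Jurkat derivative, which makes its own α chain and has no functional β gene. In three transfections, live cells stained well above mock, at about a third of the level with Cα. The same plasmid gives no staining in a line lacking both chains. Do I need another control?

The usual approach takes rescue by α at face value, which overstates mispairing when you are predicting behavior in T cells where β and supplied Cα compete. Your control will contain neither competitor, so you have measured exactly the condition you will use.

Accept the result. The resident α is very probably carrying the receptor to the surface, making this an unsuitable negative. Use empty-vector cells of the same line instead, stain them alongside the receptor-plus-Cα positive control, and set your gate on the live empty-vector population.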